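An antibody pulls one tagged subunit out of a membrane, and its partner comes along. Pull on the partner instead, and often nothing follows, perhaps because the tag is hidden or the complex falls apart during capture. A rule that both directions must work rejects proteins that really belong.

Today's other reading concerned hunting for nucleotide-binding proteins in bacterial extracts. Selective binders can land just short of the hit threshold, probably because ordinary GTP-binding proteins also take up the probe and add noise. Follow-up confined to hits never finds them. The chemistry differs, but both methods treat a missing sign as proof of absence, and return an incomplete, overly tidy list.

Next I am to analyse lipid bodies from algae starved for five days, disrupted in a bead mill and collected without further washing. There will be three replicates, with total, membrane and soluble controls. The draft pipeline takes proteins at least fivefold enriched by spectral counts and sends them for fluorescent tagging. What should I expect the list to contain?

The fivefold line corresponds to the return pull-down and the hit threshold, since nothing below it gets another chance. I expect plenty of doubtful, scarce proteins, and I may be missing the major lipid droplet protein itself. In harshly made fractions it can have ratios near one against every control, possibly because its coat is shed into them. I might then blame the preparation, or decide that all coat proteins are strongly enriched.

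I should change the pipeline now so that high abundance is sufficient. Among proteins with two or more peptides in evidence and detection in every replicate, I'll admit the top 10% by length-normalised counts, set aside obvious contaminants, and tag mostly from the top. That cutoff is only a starting point. Induction and predicted anchors won't override the ranking, and the marker's ratio won't set any threshold. I'll judge the preparation by intact stained droplets and an abundant marker, then test each fusion against a neutral lipid stain.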